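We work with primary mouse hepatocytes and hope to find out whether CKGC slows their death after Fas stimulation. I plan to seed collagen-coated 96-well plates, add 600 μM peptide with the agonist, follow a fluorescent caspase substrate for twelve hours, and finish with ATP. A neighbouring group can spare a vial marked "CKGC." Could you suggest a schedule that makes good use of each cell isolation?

Get that vial's certificate before you book an isolation. The 600 μM dose comes from CKGC that is acetylated at the N-terminus, amidated at the C-terminus and pretreated with dithiothreitol (DTT). That preparation protects a line of human T cells from Fas, though hepatocytes may respond differently. If your neighbours ordered only the sequence, they probably have free-ended peptide, which is reported to do severe damage to cells. Using it straight away could kill the hepatocytes you hope to save.

This week, unless the paperwork shows both caps, order the doubly capped form and confirm its ends on delivery. Buy the capped serine version too, as it lacks the protective activity in T cells.

On each experimental day, warm the peptides with DTT in water for 30 minutes at 37°C. DTT is nominally 4.5 μM in the tube and 0.2 μM on the cells. Those figures may carry the wrong unit, since so little cannot reduce most of the peptide. Keep your chosen final concentration identical across groups.

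If you still want to use the borrowed vial and it is uncapped or undocumented, give it one plate from the first isolation. Add peptide alone from 10 to 600 μM, using your usual collagen, medium and seeding density. Include vehicle adjusted to the same pH and DTT. At twelve hours, measure ATP and stain for dead cells.

Viability of roughly 90% of vehicle or higher at 600 μM clears it for a protection experiment. Below that, stop using it and put the fresh capped peptide through the same plate.

For the time course, compare vehicle, CKGC and serine control, each with and without agonist. Include lower doses as well as 400 and 600 μM, because the effective range differs between cell types.

Build the schedule around the capped order, and keep the borrowed vial out of Fas wells until it qualifies.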